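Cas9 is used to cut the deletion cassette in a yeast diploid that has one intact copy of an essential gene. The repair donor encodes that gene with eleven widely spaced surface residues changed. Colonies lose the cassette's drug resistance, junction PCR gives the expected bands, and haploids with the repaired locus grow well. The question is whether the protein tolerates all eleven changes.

Sequence the entire gene from the final haploids of several independent colonies before interpreting growth. The reason follows from how the colonies form. Repair can draw on both the donor and the intact homolog. A patchwork of the two can remove the cassette and give correct junctions while missing substitutions. Recovering living haploids then favors whichever versions work. Growth therefore tests only the changes confirmed by sequencing. If some keep disappearing, supply the complete allele on a centromeric plasmid in deletion haploids, verify it, and compare with wild type on that vector.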